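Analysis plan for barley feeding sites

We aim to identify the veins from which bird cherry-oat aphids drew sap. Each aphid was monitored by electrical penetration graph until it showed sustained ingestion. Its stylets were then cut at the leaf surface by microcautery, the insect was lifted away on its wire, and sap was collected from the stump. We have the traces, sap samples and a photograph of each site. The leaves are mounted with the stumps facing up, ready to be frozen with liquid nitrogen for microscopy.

We will pour nitrogen directly onto the sampled surface. Pouring direction matters when a feeding aphid is still joined to its stylets, because the stream tends to carry off the body and pull them out. Such an aphid should hang beneath the leaf while the opposite face receives the nitrogen, and even that preserves stylets in only a third to a half of attempts. Here the stylets have been severed and the insects removed. There is no body for the stream to push, so the mounts can stay as they are.

Frozen leaves will be covered with powdered dry ice and cut into 95% ethanol at −78.5 °C. They will remain there for at least two days, spend at least one day at −20 °C, and warm slowly. We will relocate each stump from its photograph, then dissect, stain and image the site.

A vein will be assigned only where the stylets can be followed to their tips. We will report counts by vein class and list uncertain sites and dissection losses separately.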